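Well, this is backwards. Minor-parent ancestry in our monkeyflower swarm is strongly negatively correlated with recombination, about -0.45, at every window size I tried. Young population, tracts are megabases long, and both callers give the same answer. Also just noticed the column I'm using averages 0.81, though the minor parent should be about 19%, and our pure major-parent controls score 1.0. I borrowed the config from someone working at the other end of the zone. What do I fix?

You're almost certainly reading major-parent ancestry, since 0.81 is 1 minus 0.19 and your major-parent controls score 1.0. Your minor parent is probably the major one where the config came from.

1. Check the parent labels and reference panels in the config, including any shared script that summarises both callers.
2. Use 1 minus the current value. The mean should become 0.19, the controls 0 and the correlation about +0.45, the direction expected if selection removes minor-parent ancestry more effectively where recombination is low.
3. Check the ancestry priors and admixture time. If the proportions were reversed or the timing belongs to the other population, correct them and rerun. Otherwise, the conversion is enough.

Regenerate any outlier lists too, because peaks and deserts will swap, and name the column after the species it counts.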